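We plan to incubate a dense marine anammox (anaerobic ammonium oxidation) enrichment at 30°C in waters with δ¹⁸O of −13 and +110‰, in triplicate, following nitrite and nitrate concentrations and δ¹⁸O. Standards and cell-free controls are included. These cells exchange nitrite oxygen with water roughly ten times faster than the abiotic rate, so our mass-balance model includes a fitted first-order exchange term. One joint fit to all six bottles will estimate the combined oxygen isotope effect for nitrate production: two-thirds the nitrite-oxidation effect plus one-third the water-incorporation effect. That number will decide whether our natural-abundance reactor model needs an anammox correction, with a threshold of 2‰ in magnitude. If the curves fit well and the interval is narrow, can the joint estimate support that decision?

Your standards and cell-free controls cover calibration and abiotic exchange, and measuring nitrite δ¹⁸O directly constrains exchange in the medium. You also avoid having to separate the two isotope effects, since you only need their weighted sum. The remaining question is whether nitrate really receives two oxygens from the nitrite you sample and one from water.

Nitrite has to enter the cell before it is oxidized, and the tenfold acceleration suggests that much of the exchange happens there. Nitrite that exchanges and returns to the medium informs your fitted term. Nitrite that exchanges and is then oxidized carries extra water oxygen into nitrate without ever appearing in your nitrite samples. Reversal of the oxidizing enzyme could introduce further water oxygen into nitrate. Neither route is established for your enrichment, but a first-order term on bulk nitrite represents neither, so the fit could assign their contribution to the isotope effect.

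The size could matter. In the +110‰ water, nitrite may initially be about 100‰ from equilibrium. If a further 10% of its oxygen exchanged before oxidation, new nitrate would shift by two-thirds of 10‰, or nearly 7‰. In the −13‰ water, ordinary nitrite starts much closer to equilibrium, so the shift would be small and possibly opposite. A shared parameter could compromise between the two and be wrong by more than your 2‰ threshold.

Would a good fit exclude this? Residuals of a few per mil can look minor on curves spanning tens of per mil, and other fitted parameters can absorb part of them. Tight triplicates would narrow the interval without removing the bias. Your two waters do offer a test, however, because a true isotope effect should be the same in both.

I would therefore not decide from the joint estimate alone. Fit the effect separately for each water, then refit jointly allowing additional water oxygen into nitrate. Make the reactor decision only if that expanded fit reconciles the waters and its interval lies wholly inside or outside ±2‰.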